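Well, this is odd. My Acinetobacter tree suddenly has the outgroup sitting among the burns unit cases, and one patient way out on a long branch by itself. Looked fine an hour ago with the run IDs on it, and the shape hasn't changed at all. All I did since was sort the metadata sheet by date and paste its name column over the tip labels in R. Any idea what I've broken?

You've almost certainly put the names on the wrong tips. R stores tip labels in the tree's own order, so pasting in a column sorted by date reassigns them by position. The tree itself is fine, and that lone patient is probably your outgroup under the wrong name.

1. Reload the original tree to restore the run IDs, using `tree <- ape::read.tree("your_tree.nwk")`.
2. Match tips to rows with `i <- match(tree$tip.label, meta$run_id)`, substituting your own column names.
3. Check the match with `stopifnot(!anyNA(i), !anyDuplicated(meta$run_id))`. If IDs are missing, `setdiff(tree$tip.label, meta$run_id)` lists them, and filename suffixes or stray spaces are the usual cause.
4. Relabel a copy with `named <- tree; named$tip.label <- as.character(meta$name[i])`, then plot it and confirm the outgroup is back on its long branch.

If it still looks wrong, compare a few ID and name pairs with your original records. Sorting only some columns in a spreadsheet scrambles the rows, in which case you'll need the earlier version of the sheet.

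Use the same index for dates and ward colours, and you can sort the sheet however you like, provided you rerun the match afterwards.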